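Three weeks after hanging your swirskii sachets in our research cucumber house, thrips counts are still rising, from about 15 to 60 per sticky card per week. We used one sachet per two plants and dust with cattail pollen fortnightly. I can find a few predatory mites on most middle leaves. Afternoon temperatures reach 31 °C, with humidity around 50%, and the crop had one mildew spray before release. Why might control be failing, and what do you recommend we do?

Most likely the mites are establishing but haven't caught up. Swirskii kills mainly first-instar thrips, while cards catch adults, many of which were already past that stage before the mites spread. Sachets release over several weeks, so card counts often take four to six weeks to turn. Your rate is reasonable, but a fourfold rise warrants extra help now.

Dry afternoons are the next suspect. The mites tolerate 31 °C, but 50% humidity reduces egg hatch and dries sachets. Open a few under a microscope, where you should see plenty of moving predators and feeder mites. If they're dry and lifeless, send us the batch number and replace them. Hang sachets in canopy shade, and mist or damp down to hold about 65 to 75% humidity.

Please also check which mildew product was used. Sulphur and some other fungicides suppress predatory mites, although one spray before release is unlikely to be the main cause when most leaves have mites. Check it, and any insecticides used on the transplants, against a side-effects database. Thrips also eat cattail pollen, so I'd pause dusting while prey are plentiful.

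This week, add loose swirskii at about 100 per square metre, concentrating on hotspots. If your experiments allow, release Orius at one to two per square metre, or five to ten in hotspots, since they also kill adults. Add extra sticky traps, keeping your monitoring cards unchanged, and look for higher catches near vents and doors, which would suggest immigration and a need for screening.

The quickest measure of progress is a weekly count of thrips larvae and mites on 30 leaves. If mites and their eggs increase while larvae decline, cards should follow in about two weeks. If larvae are still rising after a fortnight, or fruit is scarring, apply a Beauveria product, checking compatibility with Orius. Have the thrips identified too, because swirskii controls some species, such as Echinothrips, poorly.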